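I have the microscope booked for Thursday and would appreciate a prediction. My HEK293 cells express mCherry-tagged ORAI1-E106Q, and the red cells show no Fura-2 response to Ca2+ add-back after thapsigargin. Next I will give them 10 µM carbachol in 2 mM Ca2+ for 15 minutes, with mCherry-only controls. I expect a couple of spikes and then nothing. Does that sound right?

Expect that many may keep oscillating, perhaps more slowly. Although E106Q largely halts spiking in HSG salivary cells, inhibition in HEK293 cells can be partial, probably because influx invisible to Fura-2 keeps replenishing stores. Your flat add-back cannot exclude that.

On Thursday, add control coverslips treated with 5 µM Gd3+ to show what zero entry looks like under carbachol. Compare spike frequency and oscillating fractions across all three groups. Then give 5 µM Gd3+ to red cells that are still spiking. If they stop, the mutant probably left some entry intact.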